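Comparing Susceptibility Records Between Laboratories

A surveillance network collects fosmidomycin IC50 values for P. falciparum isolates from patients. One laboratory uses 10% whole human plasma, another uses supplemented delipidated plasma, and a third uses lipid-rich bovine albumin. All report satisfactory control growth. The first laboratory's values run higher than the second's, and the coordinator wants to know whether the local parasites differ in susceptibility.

Analysts commonly pool results whenever control growth is acceptable, which overlooks nutrients needed only under drug pressure. Parasites deprived of isoprenoid synthesis can salvage external prenols. Plasma at 10% contributes enough protective lipid, probably geranylgeraniol, that its extraction reduces the fosmidomycin IC50 approximately threefold. A difference between media can thus resemble regional resistance.

To separate the two, test shared isolates concurrently in whole and delipidated portions of each donor's plasma. Clear the solvent by dialysis, and supply the depleted medium with palmitate (30 µM), oleate (30 µM) and cholesterol (6 µM). Center its twofold dilutions on a third of the whole-plasma IC50, spanning sixteenfold each way. Summarize the donors' whole-to-delipidated IC50 ratios logarithmically, then compare regions in one common medium.

None of the three media gives a baseline without salvage. Lipid-rich albumin carries geranylgeraniol, while extraction leftovers or erythrocytes may supply delipidated cultures. Nor is three a conversion factor: its generality across isolates is untested, and consequences for treatment have not been established.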